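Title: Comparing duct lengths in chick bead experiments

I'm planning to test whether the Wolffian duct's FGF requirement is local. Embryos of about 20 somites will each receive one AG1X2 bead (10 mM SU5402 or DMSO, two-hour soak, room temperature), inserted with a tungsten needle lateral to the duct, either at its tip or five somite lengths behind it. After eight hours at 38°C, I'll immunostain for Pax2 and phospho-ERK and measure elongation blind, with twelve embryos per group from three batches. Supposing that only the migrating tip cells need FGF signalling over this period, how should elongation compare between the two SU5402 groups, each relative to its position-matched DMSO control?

My first thought is whether 10 mM SU5402 could shorten the duct by killing cells. That is the soaking concentration, though, and a conventional one for these beads. The resin releases the compound gradually, so tissue sees far less. Toxicity would have to disable much of the tip within eight hours, which seems unlikely. The rear bead also exposes duct cells to the same dose, so general toxicity should show there as a gap or fragmentation in the Pax2 staining.

I also wonder whether inhibitor from the rear bead could reach the tip. Five somite lengths is roughly half a millimetre or more, whereas I would expect strong inhibition over roughly one or two somite lengths, and the tip is moving away. Phospho-ERK staining tests this directly, since it should persist at the tip in that group.

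So, if only the tip needs FGF, I expect clearly reduced elongation with SU5402 at the tip relative to its DMSO control, though not necessarily complete arrest, with an intact duct and reduced tip phospho-ERK. With SU5402 five somites behind, elongation should be close to that of its own control. The design should distinguish the two as planned.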